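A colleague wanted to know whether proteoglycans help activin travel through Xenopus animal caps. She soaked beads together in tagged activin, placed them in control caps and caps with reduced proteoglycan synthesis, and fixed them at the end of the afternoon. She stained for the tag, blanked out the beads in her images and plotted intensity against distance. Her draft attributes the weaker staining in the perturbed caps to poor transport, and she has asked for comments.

The conclusion depends on the beads having stayed equivalent all afternoon, and soaking them together only makes them equivalent at the start. Altered tissue can draw protein off a bead faster or leave it less stable. Activin might have spread generously at first and then faded as its supply ran down, which would produce the same final picture as poor transport.

The most useful revision is to measure the beads that were blanked out. In every cap, take the mean intensity of a narrow band immediately inside the bead's perimeter. Saturated beads need an extra, shorter exposure that is identical across groups. Then repeat the experiment with parallel fixations at, for example, one, two and four hours, including beads without activin.

Quantify the tissue separately in 10 µm rings reaching roughly 200 µm. Remove the matching blank-bead background from both sets of readings, and express them relative to a single value, such as the average innermost ring in the first control samples. Integrate each profile. Let the residuals decide between an exponential, which is straight on semilog axes, and a power law, log I = a + b log d, where I is intensity and d is distance from the bead edge.

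Test the bead readings first, using a treatment-by-time ANOVA and confidence intervals. Wide intervals do not establish a match. Agreement of the fitted intercepts is a supporting check only, since they are derived from tissue staining.

If the beads match, differences in area and slope can be assigned to the caps. If they diverge, the draft should report this and rest its comparison on earlier, matched samples. A ratio to final bead signal would ignore the source's history. Should only a depleted endpoint be available, she must say that the two explanations cannot be separated. Any claim of steady state also needs agreement between successive profiles within that group.

Depletion is known from a different ligand and tissue, so these checks may well clear her beads.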